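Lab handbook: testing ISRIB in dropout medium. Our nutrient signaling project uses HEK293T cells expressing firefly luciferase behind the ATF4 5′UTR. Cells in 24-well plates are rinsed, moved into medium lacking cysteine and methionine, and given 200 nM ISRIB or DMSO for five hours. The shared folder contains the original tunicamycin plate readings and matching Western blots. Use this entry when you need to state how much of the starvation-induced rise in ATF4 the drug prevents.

Blot endogenous ATF4 alongside the luciferase assay in dropout medium. ISRIB can silence reporter induction here while only partly lowering the protein, even though the assays agree under tunicamycin.

1. Prepare fed, starved and tunicamycin-treated wells, each with and without ISRIB. Tunicamycin shows what a full block looks like and confirms drug activity.
2. Lyse wells for both assays at five hours, because staggered harvests could create a difference themselves.
3. Inspect reporter fold induction before scaling to percentages. Starvation induces it weakly, leaving little room to see a surviving response.
4. Work out (S − I)/(S − U) for each assay and stress, using stressed (S), stressed plus ISRIB (I) and fed vehicle (U) signals. Distrust the result if S − U is near replicate scatter, because noise then dominates the ratio.
5. Record both fractions, and quote the blot for ATF4 protein. Luciferase misses ATF4's own transcription and turnover.

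Expect a band between the fed and starved levels. The evidence covers one line and one dose, with unmatched harvest times, so measure the gap yourself.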